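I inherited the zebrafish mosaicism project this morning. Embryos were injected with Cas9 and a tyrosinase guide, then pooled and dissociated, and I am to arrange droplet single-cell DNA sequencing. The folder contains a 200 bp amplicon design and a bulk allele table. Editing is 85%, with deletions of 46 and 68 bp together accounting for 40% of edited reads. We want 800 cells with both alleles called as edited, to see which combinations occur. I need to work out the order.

Neither deletion touches a primer, so I nearly wrote down 85%. But that only tells me the alleles can amplify. In a short droplet amplicon, deletions past about 40 bp can be badly undercounted, perhaps because their products are poorly recovered. With filters around ten reads and 20% allele fraction, a weak allele just vanishes.

My inputs are the edited fraction, E = 0.85, and the long-deletion share, L = 0.40. That share is far too big to ignore.

The deleted products would be 154 and 132 bp. Both fall under the rough 170 bp warning line, well outside the usual panel range of 190 to 295 bp. I'll ask to test a longer design that still reads across the cut, without assuming it will cure anything.

So what might I actually see? If lost alleles are called wild type, I get E × (1 − L) = 51%, simply the small indels. If they are left out, I get 0.51 / (1 − 0.34), about 77%. I am building the order around 51%. This choice affects the budget more than anything else, and I must label it as expected detection so nobody blames the injections.

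Before committing, I'll split one suspension between bulk sequencing and a small droplet run, then line up the allele-level rates and indel-length histograms. If only the long deletions sag, I'll look for their junctions in the raw reads and check per-cell depth and uncalled cells. Plentiful junctions without calls would implicate the software, while scarce ones would suggest library loss.

The final count will be 800 divided by that run's biallelic fraction and genotyping rate. Placeholders of 0.25 and 0.80 give 4,000 cells. I'll be wary of the allele combinations, since a cell with one hidden deletion gets the wrong zygosity.

This bias is thinly documented, I don't know that it holds in fish, and bulk PCR is imperfect too. If both deletions come through properly, I'll remove the discount.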